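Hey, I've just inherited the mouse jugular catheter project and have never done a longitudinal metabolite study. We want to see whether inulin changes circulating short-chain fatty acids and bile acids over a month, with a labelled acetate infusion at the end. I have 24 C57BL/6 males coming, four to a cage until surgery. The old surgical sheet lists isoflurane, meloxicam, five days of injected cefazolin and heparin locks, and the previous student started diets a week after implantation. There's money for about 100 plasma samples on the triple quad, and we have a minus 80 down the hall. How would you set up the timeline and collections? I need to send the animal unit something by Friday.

I'd run the diet month first and implant catheters afterward, since only the infusion needs them. That avoids keeping lines open for five weeks, and it keeps cefazolin away from your main comparison. Five days of it can disturb the bacteria that ferment inulin and convert bile acids, and a week's recovery isn't reliably enough. Even injected antibiotics cleared mainly by the kidneys can reach the gut, possibly through bile. Ask the vet for aseptic surgery without antibiotics, or a single perioperative dose, keeping the isoflurane, meloxicam and heparin locks.

On arrival, split cagemates into pairs, giving six cages per diet, because cage is your experimental unit. Acclimate for two weeks on purified control diet, then randomize cages to 7.5 to 10% inulin or a matched cellulose control. Bleed on days 0, 14 and 28, implant around day 30, house singly, and infuse five to seven days later once weight has recovered, continuing the diets throughout. Stagger cages from both diets to keep surgery days manageable.

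Three bleeds plus one infusion sample makes 96, so check whether QCs are charged and whether both assays count as one sample. If money is tight, bank day 14. Take about 75 µL from the saphenous vein, after confirming that 30 µL of plasma covers both assays. Sample within the same hour soon after lights on, without fasting, which lowers fermentation. Spin cold within 30 minutes and freeze two aliquots at minus 80. Test blank tubes for acetate, and bank feces at each bleed and cecal contents at the end.

For the tracer, plan roughly 90 to 120 minutes of carbon-13 acetate in conscious mice. Use your four spare samples to check enrichment and plateau in the first two animals. Draw from the tail, never the infusion line, and process immediately. If any cefazolin is given, its effect by then is uncertain, so compare secondary bile acids and short-chain fatty acids in feces from day 28 and infusion day.

If the unit requires the old order, keep antibiotics identical across groups and allow three to four weeks before baseline, expecting some blocked catheters. Friday's note should cover the timeline, housing, diets, blood volumes and any protocol amendment.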